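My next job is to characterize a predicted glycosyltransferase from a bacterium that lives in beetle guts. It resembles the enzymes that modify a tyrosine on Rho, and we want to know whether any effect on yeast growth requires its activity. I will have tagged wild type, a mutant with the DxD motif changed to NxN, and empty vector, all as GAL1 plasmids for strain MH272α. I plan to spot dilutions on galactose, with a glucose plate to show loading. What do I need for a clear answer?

I need to score glucose as an experiment in its own right. Related enzymes reduce this strain's growth even without induction, while their NxN mutants grow, and galactose stops both forms. Mine could do likewise. I would then blame the informative plate on my pipetting and wrongly dismiss catalysis.

I'll keep fresh transformants in selective glucose medium and set each suspension to an A600 of 1.0, which gives me equal loading. Then I'll spot 4 µL of fivefold dilutions on both selective sugars, with all three constructs on each plate, and incubate at 30 °C for three to five days.

The vector must grow, or the strain or medium needs fixing. If only wild type is inhibited on glucose, I'll score that plate. If both forms grow normally there, I'll score galactose. If neither plate separates them, I'll leave the question open and try adjusting expression, downward if both are inhibited.

I'll also blot after brief induction, since a scarcer mutant could grow better. Wherever wild type is inhibited and a comparably expressed mutant grows, I'll conclude that inhibition depends on catalysis.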